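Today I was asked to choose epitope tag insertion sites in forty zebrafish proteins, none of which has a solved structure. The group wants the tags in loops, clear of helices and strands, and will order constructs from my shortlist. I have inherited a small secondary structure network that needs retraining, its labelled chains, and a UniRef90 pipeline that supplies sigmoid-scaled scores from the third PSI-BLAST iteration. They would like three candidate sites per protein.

My sites depend on the loop calls, so the inputs come first. By iteration three, a profile includes remote family members whose loops may sit elsewhere. That is probably why accuracy tends to slip with each extra pass. Using the first two profiles together could recover a point or two.

I will rerun the full sequences with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, save through `-out_ascii_pssm`, and permit thousands of hits. After confirming that both matrices exist, I will give each residue its 40 log-odds values plus its one-hot identity. Early convergence just means repeating the first matrix. The values can stay raw, as the sigmoid hides differences among strong scores, though I expect little gain there.

Not every lab sees this benefit, so I need my own validation against each single round and the inherited sigmoid inputs, using several seeds and a bootstrap over chains. I will test the winner once on chains under 25% identity to all development data. Only then will I shortlist positions well inside confidently predicted loops.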